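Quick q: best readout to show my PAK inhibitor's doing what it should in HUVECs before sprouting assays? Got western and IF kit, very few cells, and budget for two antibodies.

Run a western for phospho-MEK1 S298 and total MEK1. S298 is a direct group I PAK site and usually gives a cleaner signal than phospho-PAK. I'd skip IF, since phospho-antibody staining is hard to trust without extra controls.

- Seed one collagen- or fibronectin-coated 24-well per condition, roughly 50,000 cells. Keep them attached, because this phosphorylation depends on adhesion.
- Compare vehicle with three doses, such as a third of, equal to and three times your planned concentration, for one hour in your sprouting medium. Add a well treated for the full assay duration if you can.
- Rinse with cold PBS, lyse directly in 30 to 40 µl of hot sample buffer and load half in narrow lanes.
- Block in BSA and probe for phospho first. Buying antibodies from different host species lets you read both on one fluorescent blot. Otherwise, strip and reprobe.

Take forward the lowest dose that cuts the phospho/total ratio by about 70 to 80% without rounding or detachment. If the vehicle signal is faint, replate cells onto fibronectin for 30 minutes, with or without drug, to boost it.

Check your compound before ordering. If it mainly targets PAK4, buy phospho-GEF-H1 S886 and total GEF-H1 instead, as MEK1 S298 could miss its effect.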